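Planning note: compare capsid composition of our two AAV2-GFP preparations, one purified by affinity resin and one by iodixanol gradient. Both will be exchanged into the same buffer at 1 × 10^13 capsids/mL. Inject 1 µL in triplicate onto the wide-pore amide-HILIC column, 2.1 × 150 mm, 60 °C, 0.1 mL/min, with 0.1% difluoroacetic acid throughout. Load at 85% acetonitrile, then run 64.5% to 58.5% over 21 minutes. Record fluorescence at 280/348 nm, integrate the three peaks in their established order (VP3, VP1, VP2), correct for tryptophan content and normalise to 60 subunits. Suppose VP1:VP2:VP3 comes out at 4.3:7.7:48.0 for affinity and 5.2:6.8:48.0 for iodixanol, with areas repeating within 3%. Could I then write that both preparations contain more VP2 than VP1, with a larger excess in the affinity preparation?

More VP2 than VP1 is not implausible, since 5:5:50 is only a rough population average. Area scatter of 3% is too small to explain either excess, and matched buffer and concentration make unequal injection effects unlikely. Tryptophan correction is approximate, but the proteins should be largely unfolded and elute in similar solvent, and a common response bias would not create the difference between preparations.

What I am less sure of is that each peak contains one protein. The familiar three-species picture comes from separation by size in SDS, where small modifications hardly move a subunit. HILIC separates by hydrophilicity, and this gradient covers only six percentage points in 21 minutes. Phosphorylated, oxidised or otherwise modified forms can shift appreciably under such conditions. The established order identifies the main component of each peak without showing where those forms go in my preparations. A more hydrophilic form of VP1 could elute later, under VP2, and fluorescence would count it as VP2 in every replicate.

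My numbers would not dismiss that risk. VP3 is 48.0 in both, and VP1 plus VP2 is 12.0 in both, so the whole difference is a transfer of 0.9 subunit between adjacent peaks. Reassigning roughly 0.8 subunit would erase the iodixanol excess, and roughly 1.7 would erase the affinity excess. Purification could select different capsid populations, but the two routes could also leave different amounts of modified VP1. These chromatograms cannot distinguish the explanations, and more injections would not help.

I am confident that the sentence would go beyond the data, though I have not shown that coelution occurs. I will report the values as apparent HILIC ratios and run both preparations by CE-SDS, claiming a VP2 excess and a difference between preparations only if that separation by size reproduces them.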